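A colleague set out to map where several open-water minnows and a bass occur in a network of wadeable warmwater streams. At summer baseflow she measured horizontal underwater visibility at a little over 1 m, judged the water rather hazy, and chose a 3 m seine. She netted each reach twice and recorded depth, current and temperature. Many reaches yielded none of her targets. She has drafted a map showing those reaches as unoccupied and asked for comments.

Many of those blanks may be misses, and I would resurvey them by snorkeling. For fish that swim in the open, a snorkeler can often expect two to three times as many detections as a small seine provides, and keeps an advantage near 1 m visibility. The haze was no reason to choose the net, because seine detection also falls as clarity declines. Added depth, up to about 0.4 m, helps only the snorkeler.

Provided she can identify her targets underwater, she should cover 100 to 200 m per reach in good daylight, moving upstream at about 2 m per minute through all wadeable habitat. Each reach needs at least two visits, with the same habitat measurements as before.

She should then fit an occupancy model in which detection depends on species, method and those measurements, and map the estimated probability of occurrence. The evidence for this advice covers few species, so she should check untested ones by using both methods at some reaches, snorkeling before the net disturbs the habitat.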